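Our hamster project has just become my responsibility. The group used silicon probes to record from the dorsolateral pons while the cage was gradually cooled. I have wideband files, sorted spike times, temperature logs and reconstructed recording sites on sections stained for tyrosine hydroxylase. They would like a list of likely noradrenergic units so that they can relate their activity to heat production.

Most people would begin by keeping the widest spikes, perhaps requiring a notch as well. I expect errors from both rules. Ordinary spikes vary greatly in length, with all their phases expanding together, and many likely noradrenergic spikes have no notch. The more useful sign is an unremarkable first phase followed by an unusually delayed trough. A ratio will expose that delay regardless of overall length.

1. I will pass all the recordings through the same 0.3–3 kHz filter, the band on which the guide values depend. Then I will average each unit and orient its main peak upward.

2. Using one onset rule throughout, I will measure D2 from onset to the baseline crossing after the peak, and D3 from onset to the next trough.

3. I will plot D3 against D2. Ordinary units should hug a line, with D3/D2 around 1.5. If they do not, I will recheck my landmarks and filtering. The interesting units should lie above that line.

4. I will make a histogram of D3/D2 with the firing data concealed. This is the deciding step. Anything over roughly 1.7 starts as a candidate, but that value has only slender support, from glass electrodes in rats. My boundary must follow the gap in these hamster data. If the distribution is continuous, I will report that shape does not divide the units.

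5. I will label candidates putative noradrenergic only where their sites fall among stained neurons, since other cell types can produce this shape. Everything else goes into the other group.

6. I will recalculate ratios across states and firing rates, because faster firing can nudge them upward, and repeat the analysis with marginal units reassigned. Regular waking discharge near 1 Hz, with an interval coefficient of variation no greater than 0.5, would add support.

If the group needs certain identities, we will need new recordings with juxtacellular labeling.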